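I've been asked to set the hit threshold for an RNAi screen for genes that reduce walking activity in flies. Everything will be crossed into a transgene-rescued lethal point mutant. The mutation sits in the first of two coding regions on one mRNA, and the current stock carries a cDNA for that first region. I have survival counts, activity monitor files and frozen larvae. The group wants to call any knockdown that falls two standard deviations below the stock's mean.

I should base the screen on a rescue carrying both intact coding regions, and only then fix the threshold. A mutation in a shared mRNA can reduce the second protein even though its sequence is untouched. Our cDNA would leave that shortage in place, and good survival wouldn't reveal it. If the stock already walks too little, the cutoff drops and real hits may be missed.

I don't know that this allele does so, and the precedent is slim. I'll run replicate larval westerns on wild type, mutants and both rescues, expressing the second protein as its band-to-loading ratio divided by the wild-type ratio. A shortage corrected only by the two-gene construct rules out the current stock. If the protein is clearly unaffected, the cDNA stock can stay.

Next I'll count deformities among all emerging flies, compare activity with matched wild type, and check zero, one and two copies in wild type with insertion-site controls. The cutoff will be the mean minus two standard deviations from control crosses of the validated stock.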